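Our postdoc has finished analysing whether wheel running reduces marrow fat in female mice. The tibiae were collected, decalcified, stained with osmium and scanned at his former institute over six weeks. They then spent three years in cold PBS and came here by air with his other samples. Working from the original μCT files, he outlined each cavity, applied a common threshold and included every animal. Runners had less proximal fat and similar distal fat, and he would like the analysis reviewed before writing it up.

His analysis is appropriate. Years of storage followed by air travel have been linked, on limited evidence, to tears in the proximal cortex through which marrow escapes. Scans made after such damage understate proximal and total fat while leaving distal readings alone, and those first two measures must then come from intact bones.

Here, however, the images were acquired within six weeks of collection, before either the long storage or the journey. Whatever has since happened in the tubes cannot affect those files. There is no reason to exclude animals on account of that history, rescan the specimens or treat the measurements as minimum estimates.

He can therefore keep the standard calculation, in which fat volume is the number of voxels above threshold multiplied by the volume of one voxel, and fat percentage expresses this relative to marrow volume. The manuscript should give the threshold, the regional boundaries and the timing of the scans, together with group differences and confidence intervals. He can interpret the lower proximal fat as a response to running and start writing.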